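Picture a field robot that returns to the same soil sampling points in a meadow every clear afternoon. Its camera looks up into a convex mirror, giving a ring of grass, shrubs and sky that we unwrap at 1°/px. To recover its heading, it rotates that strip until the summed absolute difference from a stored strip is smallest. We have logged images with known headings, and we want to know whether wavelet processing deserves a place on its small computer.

Most of you would race wavelets against raw greyscale. But bright sky handicaps greyscale, probably because matching follows nearby silhouettes, which shift as the robot moves. So set sky pixels to zero in both strips, keep everything else, and confirm that skyline contrast drops. At our resolution, that can lift pixels from roughly last to level with edges and ahead of wavelets. Credit wavelets only if they beat this baseline. Expect any advantage near 0.5°/px, from fine detail rather than smoothing. The evidence is mostly simulated, so check it on your logs.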